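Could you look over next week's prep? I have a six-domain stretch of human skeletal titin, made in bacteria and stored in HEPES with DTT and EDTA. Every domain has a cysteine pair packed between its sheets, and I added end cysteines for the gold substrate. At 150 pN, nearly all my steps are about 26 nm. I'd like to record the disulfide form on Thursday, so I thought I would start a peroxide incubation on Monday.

Add copper, because peroxide alone will probably leave those packed cysteines mostly reduced on Thursday.

On Monday, exchange out both DTT and EDTA. Leave two tubes overnight with 1 mM CuCl₂ and 0.3% peroxide, one refrigerated and one on the bench.

On Tuesday, ice both with 20 mM TCEP for 30–60 minutes to recover your end thiols while keeping the buried bonds, then run size exclusion.

On Wednesday, check intact mass and choose the undamaged sample with the larger share of short steps. Few constructs have been treated this way, so that check matters.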